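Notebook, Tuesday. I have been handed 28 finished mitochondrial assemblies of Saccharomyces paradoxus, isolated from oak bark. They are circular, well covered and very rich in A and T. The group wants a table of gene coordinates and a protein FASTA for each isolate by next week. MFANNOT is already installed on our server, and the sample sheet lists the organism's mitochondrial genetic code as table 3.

My first impulse is to copy that 3 into the command. But the setting does two jobs, since it decides both what codons mean and where genes may begin. Under table 3, MFANNOT accepts AUA as a start, although AUA is not an established initiator in yeast mitochondria. These flanks will be full of it, so many starts would slide upstream. Would I notice? Probably not, because the extensions stay in frame and contain no stops.

So I will get coordinates with `-g 4`. That cannot introduce premature stops, as both tables share stop codons and read UGA as tryptophan.

Can I keep the proteins from that run? No, they would have leucine for threonine at CUN and isoleucine for methionine at AUA. I need to extract and join the exons, translate them myself with table 3, and put table 3 in the exported records.

Before handing anything over, I will confirm that core genes begin with AUG and align them with curated homologs. Truncations, readthroughs and intron errors will still need my own inspection.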